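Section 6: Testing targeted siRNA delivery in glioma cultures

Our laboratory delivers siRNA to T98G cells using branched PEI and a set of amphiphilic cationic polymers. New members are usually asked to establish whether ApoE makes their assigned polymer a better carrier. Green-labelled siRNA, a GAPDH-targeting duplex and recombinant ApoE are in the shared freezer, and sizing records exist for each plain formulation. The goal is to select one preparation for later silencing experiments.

1. Keep polysorbate 80 out of the preparation. Recipes for solid nanoparticles use it to anchor ApoE, but it can leave polyplexes no better at entering cells than free siRNA. Size and charge may remain normal while ApoE binding rises, so routine quality checks are misleading. Reducing the amount can destabilize PEI complexes. Test any proposed surfactant on uptake without ApoE first.
2. Calculate the polymer needed, because the charge ratio governs complexation. Mass in pg equals pmol siRNA × nucleotides per duplex × N/P ratio × mass per protonatable unit. For PEI, use 43 g/mol and begin near N/P 7.
3. Pipette polymer into siRNA in 10 mM HEPES, pH 7.2, and leave 30 minutes for assembly.
4. Introduce ApoE directly to 12.5 µg/mL and leave for one hour at room temperature. This level is not optimized, so vary it and follow uptake.
5. Give cells 50 pmol labelled siRNA per well in a 24-well plate for 24 hours in serum-free medium. Include volume-matched uncoated polyplexes as the baseline and free siRNA to mark failed delivery.
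6. Add trypan blue before flow cytometry, because particles stuck outside cells inflate the signal, especially with hydrophobic polymers.
7. Assess binding in a second batch. Pellet twice at 12,500 g for 10 minutes and run SDS-PAGE with an ApoE standard. PEI may retain too little for Coomassie detection.
8. Select on uptake and GAPDH knockdown, since these measure function. Expect a slight uptake gain with PEI. A strongly hydrophobic polymer may gain half again or more, with a smaller improvement in silencing.
9. Limit your claims, because the supporting evidence spans few polymers and cell types. Test receptor dependence with receptor-associated protein. Do not expect better brain delivery in animals, where adsorbed ApoE may detach. Covalent attachment is plausible but untested.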